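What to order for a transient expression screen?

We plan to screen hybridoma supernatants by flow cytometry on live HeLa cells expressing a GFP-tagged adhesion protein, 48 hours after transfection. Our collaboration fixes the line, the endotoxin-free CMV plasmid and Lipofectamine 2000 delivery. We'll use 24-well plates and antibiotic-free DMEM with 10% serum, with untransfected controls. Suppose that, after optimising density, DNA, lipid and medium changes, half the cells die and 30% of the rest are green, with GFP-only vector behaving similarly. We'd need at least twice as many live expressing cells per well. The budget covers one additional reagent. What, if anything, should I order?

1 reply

Start with the arithmetic. Of every 100 cells, you have 50 dead, 35 alive but dark and 15 alive and green, and you need 30. You could get there by making 60% of the survivors express or by recovering 15 expressing cells from the dead. That dead fraction is probably enriched for cells that took up the most complex, so it may hold many of your best expressers.

Toxicity from the adhesion protein would suggest turning expression down, but GFP alone behaves similarly, so the insert is an unlikely culprit. An uptake enhancer isn't attractive either. You've already optimised DNA and lipid, and pushing more in will probably kill more. With endotoxin and antibiotics absent, what remains is the cells' response to the complexes themselves.

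HeLa cells can sense cytosolic DNA, which makes a STING or TBK1 inhibitor tempting. However, that pathway's strength varies between HeLa stocks, and blocking it would leave lipid stress untouched. Both insults can end in caspase-dependent apoptosis, so with one purchase I'd target that shared step. Caspase inhibition may only postpone death once mitochondria are damaged, but you just need cells that make protein and keep an intact membrane for 48 hours.

Would rescued cells still suit the screen? Export to the surface doesn't require caspases, and less apoptosis should mean less sticky debris. The real risk is that cells die by another route or survive without translating much. Complete rescue at 30% green would only just double your yield, whereas rescuing half the dead would suffice if 60% of those expressed.

I'd order the pan-caspase inhibitor Q-VD-OPh and use it at about 20 µM from transfection until harvest, replacing it at medium changes. I'm fairly confident it will help, and put a full doubling at somewhat better than even. Before spending supernatants, run one plate against matched DMSO and compare absolute counts of green, viability-dye-negative cells per well, since percentages could hide the gain.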